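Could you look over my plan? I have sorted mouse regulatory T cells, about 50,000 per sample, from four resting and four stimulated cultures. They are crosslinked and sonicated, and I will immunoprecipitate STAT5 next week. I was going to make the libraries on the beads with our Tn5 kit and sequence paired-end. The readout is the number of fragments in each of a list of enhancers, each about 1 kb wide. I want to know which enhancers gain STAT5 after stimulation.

Go ahead with the kit. On-bead tagmentation causes trouble when a site's position is inferred from forward 5′ ends on its left and reverse ends on its right. Tn5 mixes those ends and can favor longer fragments, so such work calls for ligating adapters to the sonicated ends. Your readout is a count per kilobase-wide enhancer. It makes no use of strand separation, and a simple preparation with few losses suits your cell numbers.

1. Sonicate and tagment all samples under the same conditions, with resting and stimulated cultures in each batch. Tn5 has sequence preferences, so compare each enhancer with itself across conditions.
2. Sequence matching input controls and use only as many PCR cycles as you need.
3. Align the pairs, remove duplicates and count each fragment once, regardless of strand.
4. Check enrichment at known STAT5 targets and agreement among replicates.
5. Normalize the counts, test stimulated against resting cultures with a negative binomial model, and control the false discovery rate.

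Report the enhancers that gain signal, with their fold changes.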